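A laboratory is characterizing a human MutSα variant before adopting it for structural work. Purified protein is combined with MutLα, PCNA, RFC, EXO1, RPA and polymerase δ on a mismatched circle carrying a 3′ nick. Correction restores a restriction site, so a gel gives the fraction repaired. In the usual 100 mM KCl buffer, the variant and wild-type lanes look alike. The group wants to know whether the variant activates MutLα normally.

A repaired molecule is the end of a chain of mismatch recognition, endonuclease recruitment, incision, excision and resynthesis. Its band shows only that enough incision happened in that buffer in the time allowed. If mild conditions let a weakened complex work, the band looks normal. With yeast proteins, 100 mM KCl can completely conceal an activation defect that appears at 140 mM, plausibly by stabilizing weak contacts. The procedure follows from this chain.

1. Because the proteins experience all the salt in the tube, calculate total salt = Σ(concentration × added volume)/reaction volume at each stage. Count storage buffers and equalize the tubes.

2. Because excess EXO1 can bypass incision by going the long way around the circle, start near 0.2 nM with 5 nM DNA. Adjust until little repair remains without MutLα. This establishes dependence on MutLα, but a masked variant depends on it too.

3. Because incision needs divalent metal, preincubate DNA, MutSα, MutLα, PCNA and RFC with ATP, 4–5 mM magnesium and 0.5 mm manganese before adding the rest. Ten minutes at 30 °C is the yeast starting condition.

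4. Because one buffer cannot reveal sensitivity to salt, run variant and wild type together at both 100 and 140 mM total KCl. This is the decisive step. If wild type weakens, use the highest intermediate concentration that preserves its activity.

5. Because two hours of repair can understate slow incision, measure nicking for thirty minutes at those same totals. Omit EXO1, RPA and polymerase, and probe the nicked strand after denaturing electrophoresis.

6. Because the reference can vary between buffers, calculate (variant − background)/(wild type − background) separately at each concentration, from at least three experiments. A ratio that declines with salt indicates a salt-sensitive defect.

The yeast evidence is narrow, so establish the usable range with human wild type. Confirm any pass in cells, which need functions that these reactions may not.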